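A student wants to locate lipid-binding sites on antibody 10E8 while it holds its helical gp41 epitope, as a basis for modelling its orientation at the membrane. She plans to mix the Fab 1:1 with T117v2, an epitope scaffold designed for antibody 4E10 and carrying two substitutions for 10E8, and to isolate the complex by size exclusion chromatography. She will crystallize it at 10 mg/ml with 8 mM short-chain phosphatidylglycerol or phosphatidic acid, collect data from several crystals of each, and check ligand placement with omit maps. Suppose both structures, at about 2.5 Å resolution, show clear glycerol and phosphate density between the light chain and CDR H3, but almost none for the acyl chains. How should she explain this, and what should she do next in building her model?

Crystallography shows atoms that occupy consistent positions. The glycerol and phosphate groups are held by the protein, whereas the short acyl chains, with no bilayer to pack into, remain mobile and their density averages away. Scaffold distortion is unlikely to matter, since the scaffold presents the epitope in its antibody-bound helical form and the lipid site is made by the Fab itself.

She should therefore interpret the density as a headgroup-binding site with disordered tails and build only the supported atoms. Next, she should superimpose the peptide-bound 10E8 structure, remove the scaffold, and orient the complex with the bound phosphates in the membrane's headgroup layer and the tails and hydrophobic CDR H3 tip pointing inward.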